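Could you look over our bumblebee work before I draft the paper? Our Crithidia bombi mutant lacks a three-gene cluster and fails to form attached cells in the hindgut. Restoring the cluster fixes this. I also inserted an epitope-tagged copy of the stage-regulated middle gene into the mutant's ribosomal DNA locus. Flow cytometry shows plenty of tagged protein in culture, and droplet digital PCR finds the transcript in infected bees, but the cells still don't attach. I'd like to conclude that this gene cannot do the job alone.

First find out whether the protein is present in the bee. Trypanosomatids regulate expression mostly after transcription, so a construct can pass both your checks yet yield no detectable protein in the gut. The evidence comes from one Leishmania locus, so test your own line directly.

Infect bees in parallel with wild type, the deletion, your add-back and an intact-cluster add-back carrying the same tag. Confirm that the tagged cluster rescues. Dissect when the protein normally appears, including a time before the lines diverge if it appears that early.

Stain the tag in gut-derived and cultured cells, and image them with identical settings. Set background from gut-derived deletion cells. Assign stages by shape, then compare brightness, location and the fraction of positive cells within each stage.

If your add-back matches the rescuing line's staining and still fails, the tagged gene is insufficient in this background. If protein is missing from stages that express it in the control, suspect the construct. If those stages never form, its absence could be cause or consequence. Either kind of absence leaves sufficiency unresolved.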